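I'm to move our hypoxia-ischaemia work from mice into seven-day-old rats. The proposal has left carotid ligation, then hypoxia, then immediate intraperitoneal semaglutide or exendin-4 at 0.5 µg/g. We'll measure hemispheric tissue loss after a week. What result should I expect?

We're carrying one number across two molecules. Whichever has its useful window further from that number will be sold short. I remember that a charged inhibitor can fail to bind in enzyme crystals at a pH that suits the substrate, then bind once the solution is acidified. Our dose could mislead like that pH, so I suspect exendin-4 will win and semaglutide will look undeservedly inactive.

That direction comes from injured mouse pups, where this much semaglutide, but not exendin-4, can cause fast, prolonged hypoglycaemia and deaths, probably masking protection. For rats it's only a suspicion. Before anyone blames scatter or brain entry, I'll check glucose in injured rats before dosing and at 30 minutes, 2 hours and 24 hours. If it drops, I'll retest with a single 0.25 µg/g dose plus 2 mg/g oral glucose, adjusting both from repeat readings.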